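Reading a blood analyser's printout quickly, I could believe that isolating white cells had cost me neutrophils and gained me monocytes. In fact, handling makes neutrophils release the enzyme that the machine stains, so some land in the wrong category. The general point I take is that a procedure can change a cell's label without removing the cell.

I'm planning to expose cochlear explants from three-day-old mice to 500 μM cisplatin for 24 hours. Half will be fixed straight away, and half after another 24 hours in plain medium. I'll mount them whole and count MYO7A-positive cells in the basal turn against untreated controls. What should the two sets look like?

Cisplatin corresponds to the handling, and MYO7A to the enzyme. My faded cells won't turn up in another category, though. They'll just go uncounted, and I could mistake that for killing. The analogy can't tell me how large or lasting the fading is.

Those facts are known for this system. The first set should have barely detectable MYO7A with nearly all its hair cells intact, probably because protein synthesis is inhibited. The second should stain almost normally, without any regeneration.

I'll therefore include phalloidin and a nuclear dye throughout, and score survival as a bundle or cuticular plate above an intact nucleus, even where MYO7A is invisible. I'll report that per 100 μm and record MYO7A intensity separately at fixed settings. The structural count should hold steady while the intensity falls and recovers.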